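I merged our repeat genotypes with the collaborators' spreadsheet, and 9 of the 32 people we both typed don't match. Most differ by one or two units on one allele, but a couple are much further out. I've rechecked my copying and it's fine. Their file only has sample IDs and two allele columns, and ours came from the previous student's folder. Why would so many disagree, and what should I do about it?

Most likely the two labs called alleles differently, and the couple of large mismatches have a separate cause. Your copying can be perfect while the source files disagree.

1. Stutter or binning differences best explain shifts of one or two units. One lab may have picked a stutter peak or rounded differently, especially for longer alleles. Rescore both sets under one rule. A simple counting offset is unlikely, because it would affect both alleles in nearly everyone.
2. Allele dropout can produce large differences. Suspect it where one lab reports a homozygote and the other has that allele plus a longer one, and retype with different primers.
3. Sample swaps or spreadsheet sorting errors are likely where both alleles differ. See whether the genotype matches another ID.
4. Either file may come from sequencing. Short-read calls can miss or missize longer alleles, particularly within an Alu, because few reads span them. Nanopore counts can shift with the basecalling model. Check such calls against capillary sizing.

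First, put the shorter allele first in both files and plot your calls against theirs. Differences that grow with length suggest sizing calibration or short-read error, while isolated outliers suggest dropout or identity problems. Then find the student's method and raw data, confirm that your file is the final version, and ask the collaborators for their method, traces or reads, primers and calling rules.

If that doesn't settle it, retype the nine plus three or four concordant samples, alongside a control of sequenced repeat length. Meanwhile, keep both original calls and mark the conflicts as unresolved. Hold off pooling the remaining samples, since they probably share the problem.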